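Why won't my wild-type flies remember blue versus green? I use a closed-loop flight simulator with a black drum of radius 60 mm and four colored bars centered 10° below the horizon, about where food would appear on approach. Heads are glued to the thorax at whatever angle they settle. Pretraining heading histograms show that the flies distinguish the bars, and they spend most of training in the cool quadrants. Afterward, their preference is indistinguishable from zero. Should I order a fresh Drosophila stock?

Keep the stock for now and move the bars up by 30°. With a black surround, color memory tends to be strongest about 20° above the eye's equator and can vanish at or below it. The mechanism is unknown. Discrimination changes little with height, and flies can avoid ongoing heat without remembering the color, so both of your checks can pass with an unsuitable layout.

An edge belongs at radius × tan(elevation) above the eye. For bars 20° tall in your drum, put the bottom at 10.6 mm and the top at 34.6 mm.

Next, set every head level under a scaled eyepiece, holding the clamp as it sits in the simulator. A head pitched up 20° would put your newly raised frontal bar back on the equator. Tilting heads down cannot fully replace moving the bars, because lateral images barely shift.

Judge the change by (safe time − punished time)/total time after the heat stops. The +20° value comes from one strain and apparatus, so if memory stays weak, try neighboring elevations and confirm your choice in new flies.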